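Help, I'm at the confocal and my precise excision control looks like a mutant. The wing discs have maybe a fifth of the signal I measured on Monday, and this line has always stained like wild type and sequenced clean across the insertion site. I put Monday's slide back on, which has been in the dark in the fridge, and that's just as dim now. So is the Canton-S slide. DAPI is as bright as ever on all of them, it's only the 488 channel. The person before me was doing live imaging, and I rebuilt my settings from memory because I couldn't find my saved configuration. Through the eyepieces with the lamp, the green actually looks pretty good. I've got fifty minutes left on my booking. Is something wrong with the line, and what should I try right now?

Your line is almost certainly fine. Canton-S and Monday's slide are dim too, and the green looks good by eye, so the problem is in the confocal's 488 settings or light path.

First, open one of Monday's raw files and use Reuse or Apply Settings, or copy the values from its metadata. My best bet is that the laser was left turned down for live imaging. If it's an argon, check that it's out of standby and at its usual tube power, which is separate from the percentage slider and may not be restored. Then compare detector choice and gain, pinhole (usually 1 Airy unit), emission window (about 500 to 550 nm), dichroic, objective, scan speed, accumulation and bit depth.

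Test on Monday's slide. If it returns to roughly Monday's values, save the configuration and carry on. If it's still dim with matching settings after ten minutes, call the facility manager, as the laser may be failing or misaligned.

Meanwhile, raise the power or gain until Canton-S is bright without saturating, and image every genotype at those settings. Compare them only within today's session, including anything you retake from before the fix. If the signal is drifting or too noisy, put the slides back in the fridge and rebook, as they should keep for several days.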